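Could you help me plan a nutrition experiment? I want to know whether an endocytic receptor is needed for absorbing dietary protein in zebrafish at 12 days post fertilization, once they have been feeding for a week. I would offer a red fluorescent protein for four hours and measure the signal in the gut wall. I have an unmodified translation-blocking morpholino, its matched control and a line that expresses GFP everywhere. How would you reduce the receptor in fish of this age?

I would try adding the oligo directly to their water. An egg injection will have worn off, and in 6-day larvae plain soaking knocks down gut genes without gavage or a carrier.

Begin with a delivery check at your age. From day 10, keep GFP siblings in 20 µM anti-GFP or control morpholino for 48 hours. Both must be untagged, since fluorescein overlaps with GFP. Compare their intestines blind, looking for dimming against the control.

If you see it, soak experimental fish in 20 µM receptor oligo for 24 hours before the meal and throughout feeding, with siblings in the matched control. Allow longer if the receptor is stable, as existing protein has to decay. Examine the mid-intestine first.

Is this sure to work? You can rely on partial gut knockdown, strong enough to change a phenotype, being achievable at about 6–8 days. Twelve-day fish and your receptor lie outside the established cases, so that part is only worth a try, and normal absorption would not exclude a role for the receptor. Order the anti-GFP oligo, and go on to the feeding assay if the guts dim.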